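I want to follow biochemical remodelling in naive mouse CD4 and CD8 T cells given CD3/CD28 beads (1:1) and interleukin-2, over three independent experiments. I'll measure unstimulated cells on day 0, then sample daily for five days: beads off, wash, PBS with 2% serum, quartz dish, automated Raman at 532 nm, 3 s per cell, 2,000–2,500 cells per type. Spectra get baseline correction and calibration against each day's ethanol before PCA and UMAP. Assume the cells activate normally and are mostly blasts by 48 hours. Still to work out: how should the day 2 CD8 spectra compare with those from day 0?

Day 2 CD8 spectra should differ clearly from day 0, with more protein and lipid signal relative to DNA. Most cells should separate from the naive population in PCA and UMAP, with slow responders in between.

A naive cell is mostly compact nucleus, so the laser samples a lot of chromatin. A blast has several times the volume, looser chromatin and much more cytoplasm. After normalisation, I expect weaker DNA contributions near 785 and 1,095 cm⁻¹ relative to protein and lipid near 1,003, 1,450 and 1,660 cm⁻¹, although new RNA will partly offset the nucleic acid decline. Mitochondrial growth should also strengthen the cytochrome bands near 750 and 1,130 cm⁻¹, which are resonant at 532 nm.

Could measuring on different days produce that separation? Drift or handling would have to alter relative band heights about as much as blast formation does. Daily ethanol calibration corrects wavenumber shifts and would reveal a large change in instrument response. Baseline correction removes broad background, laser power mostly scales the whole spectrum, and every sample is washed and measured in the same buffer on quartz. What remains should be small beside the remodelling of a blast, and is unlikely to mimic the same biochemical pattern in three independent experiments.

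I'll read the day 2 shift as activation and growth, and use the day 2 minus day 0 difference spectrum to assign the bands responsible.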